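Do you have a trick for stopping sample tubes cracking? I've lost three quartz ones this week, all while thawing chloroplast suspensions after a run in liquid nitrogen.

Most likely the ice plug is pushing on the wall. Ice expands as it warms from 77 K while quartz barely moves, so a tightly wedged plug can split the tube. Try 60% (v/v) glycerol in your usual buffer, which sets as a glass, and fill only enough to cover the beam, usually 1 to 2 cm. Freeze from the bottom up over 10 to 20 seconds so that any expansion goes upwards. Glycerol can change band ratios, so add it just before freezing and use it for every sample you compare.

The next suspect is liquid nitrogen getting inside and boiling off behind a cap or ice plug. Keep the mouth above the nitrogen and remove any cap before warming. Thaw in air in a plastic beaker, pointing away from you, with eye protection on.

The third is existing damage, since scratches from a metal holder or cleaning wire give cracks somewhere to start. Check the remaining tubes under a lamp, retire any that are marked, and make sure the holder is a loose fit, because it shrinks when cold.

The broken tubes should tell you which you have. A lengthwise split at sample height or a detached bottom suggests ice, a pop with scattered fragments suggests trapped nitrogen, and a break at the clamp points to the holder. Try your fix on buffer alone in an old tube first.

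If they still crack, or you can't use glycerol, switch to cheap borosilicate NMR tubes or flame-sealed Pasteur pipettes and treat them as disposable. Chlorophyll fluorescence with visible excitation doesn't need quartz. Just run a buffer blank to check the background from the glass.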